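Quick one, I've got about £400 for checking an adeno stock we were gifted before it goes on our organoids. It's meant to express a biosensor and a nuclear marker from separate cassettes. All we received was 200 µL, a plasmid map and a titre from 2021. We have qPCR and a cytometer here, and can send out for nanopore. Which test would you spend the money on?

I'd spend it on nanopore sequencing of the viral genome. The map only shows what was intended, and two-cassette vectors can lose the sequence between repeated promoters or polyadenylation signals while still expressing one colour. Count human and simian CMV promoters in the same orientation as repeats too, since they can recombine despite their differences and delete the upstream gene. FRET biosensors can also recombine between their similar fluorescent proteins. Your in-house checks should cost little enough to do as well.

1. Thaw once, make 10 to 20 µL aliquots and keep at least half at −80 °C.
2. Use about 5 µL for a dilution series on A549 or HeLa cells and run the cytometer at 24 to 48 hours. Calculate a current titre from wells that are 5 to 20% positive. Most positive cells there received one virus, so a substantial single-colour population suggests a mixed stock, which a high dose would hide.
3. Run E1 qPCR on a few microlitres of the original after DNase treatment to screen for replication-competent virus. Include a human genomic target, because residual HEK293 DNA also contains E1.
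4. Amplify 10 to 20 µL once in HEK293 cells, as the gift may yield too little DNA. Treat the cleared lysate with nuclease, inactivate it, then extract the capsid DNA. Ask for PCR-free sequencing of a linear genome of about 36 kb, with a few hundredfold coverage, and confirm the price and input first.

Ask for the raw reads, since a consensus can hide a deleted minority. If DNA yield or cost is a problem, sequence a long PCR product spanning both cassettes, remembering that PCR exaggerates shorter forms.

If the sequence matches, the colours go together and E1 is negative, go ahead with a small dose range on the organoids. Plaque-purify a mixed stock, but if its promoters have recombined, the deletion is likely to recur, so redesign it with an unrelated pair such as CMV and EF1α. Rebuild from the donor's plasmid if replication-competent virus is confirmed.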